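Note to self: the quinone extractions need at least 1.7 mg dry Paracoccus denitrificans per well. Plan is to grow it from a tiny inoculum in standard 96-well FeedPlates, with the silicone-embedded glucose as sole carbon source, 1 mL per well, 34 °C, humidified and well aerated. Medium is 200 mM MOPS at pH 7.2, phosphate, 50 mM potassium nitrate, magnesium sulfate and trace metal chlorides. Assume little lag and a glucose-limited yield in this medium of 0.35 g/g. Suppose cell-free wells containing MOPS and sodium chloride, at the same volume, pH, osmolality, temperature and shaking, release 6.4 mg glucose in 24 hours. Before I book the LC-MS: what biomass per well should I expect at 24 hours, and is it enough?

A release of 6.4 mg glucose at 0.35 g/g gives 2.24 mg dry biomass per well. I need about 4.9 mg consumed to reach 1.7 mg, so I can tolerate a shortfall of roughly a quarter. The question is whether release into MOPS and salt carries over to the culture.

These plates work by drawing water into the silicone, dissolving the embedded glucose and letting it escape. Temperature, osmolality, pH, volume and shaking are already matched. An ammonium medium could still behave differently, because uncharged ammonia can enter silicone and might alter release. My nitrogen source is nitrate, however, which stays ionic, as do the phosphate and other salts. Sodium chloride should be a reasonable stand-in, and I see no reason for a correction factor.

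Is there enough nitrogen? Each well holds 50 micromoles, or 0.70 mg, against roughly 0.27 mg needed for biomass containing 12% nitrogen. The energetic cost of assimilating nitrate is already in the stated yield. Assimilation will consume around 20 micromoles of protons, which 200 micromoles of MOPS should handle comfortably. Good aeration at this modest feed rate makes substantial denitrification unlikely, and humidification limits evaporation.

The tiny inoculum means glucose will accumulate at first, but it remains available once the cells catch up. Starting from even two micrograms, I need about ten doublings, which fits within the day at a plausible two hours each with little lag. Only a much smaller start or slower growth would leave appreciable sugar unused.

I expect about 2.2 mg dry biomass per well at 24 hours, roughly 30% above the requirement, and I will book the LC-MS. My one check will be residual glucose in a spare well at harvest, to confirm that growth has caught up with the feed. This is a forecast, but I am reasonably confident there will be enough.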